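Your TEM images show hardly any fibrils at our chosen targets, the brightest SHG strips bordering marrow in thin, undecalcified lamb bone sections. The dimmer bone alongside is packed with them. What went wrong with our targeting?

Probably nothing. Those strips are most likely deep osteoid, the unmineralized layer against forming bone, which can outshine mature bone in these sections despite having few fibrils. Its collagen molecules appear to be ordered already, which is enough for SHG. Mineral may also dim the bone's signal, though that is unproven.

To confirm, register the SHG to a backscattered electron or calcium map of the same section, using lacunae. The strips should lie just outside the mineral and, between crossed polarizers, show bands continuous with the lamellae. If you want dense fibrils, target the mineralized side.

If that doesn't fit, I'd check these in order:

1. The fibrils may be understained. Restaining a spare grid with uranyl acetate and lead citrate, adding tannic or phosphotungstic acid if needed, should reveal any hidden banding.
2. The soft layer may have torn or shrunk away. Gaps, bare resin or missing lining cells point to this. We'd cut deeper onto support films, or use prompt glutaraldehyde fixation and longer infiltration for new samples.
3. We may have sampled beside or below the strip. Seams are often only about 10 µm wide. If the target contains marrow cells, realign using lacunae and the surface SHG plane.

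Please send the original stacks so we can match them to a toluidine blue semithin section and a TEM montage running from bone to marrow. To exclude fluorescence leakage, retune the laser 40 nm with the same narrow filter. True SHG should disappear.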